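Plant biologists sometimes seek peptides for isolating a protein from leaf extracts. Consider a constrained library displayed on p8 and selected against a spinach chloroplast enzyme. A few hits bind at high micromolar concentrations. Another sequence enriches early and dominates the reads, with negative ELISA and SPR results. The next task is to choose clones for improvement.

Keep the dominant clone alongside the best confirmed binder. Repeated multivalent selection can enrich binding below either assay's detection limit, so rejecting negatives may discard the best parent. Success is not assured, and fast growth remains possible. Test competition with a confirmed peptide, and pan single-position NNK variants with and without enzyme, rejecting the clone if recovery and preferences are alike. Otherwise, fix its original binding loops and fully randomize each untouched loop separately. Do this on p8, where avidity retains weak binders, and move only improved descendants to monovalent p3.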